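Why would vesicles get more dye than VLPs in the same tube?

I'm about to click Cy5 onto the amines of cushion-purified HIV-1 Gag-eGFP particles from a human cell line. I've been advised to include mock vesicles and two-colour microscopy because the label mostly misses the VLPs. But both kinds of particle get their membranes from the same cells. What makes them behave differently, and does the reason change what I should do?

The imbalance is real, but its cause is unsettled. With these particles from HEK293 cells, the extracellular vesicle (EV) minority takes most of the dye, and roughly 95% of VLPs show no detectable label despite a bulk average in the hundreds.

NHS esters react with primary amines, such as those on exposed proteins. One possible explanation is that EVs carry more membrane proteins, or different ones, than VLPs do. Coming from the same cell does not require two particles to have the same surface.

Your procedure is the same whatever the reason, because it establishes where the dye is, which dividing fluorescence by total particles cannot do.

Make the comparison stock from cells mock-transfected with a noncoding plasmid, purified in parallel. Use nanoparticle tracking to find your mixture's EV concentration, which is all particles minus fluorescent ones. Run the mixture at 1.22 × 10^12 total particles/mL and the mock at the corresponding EV concentration, so that each reaction offers the dye the same number of vesicles.

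Give triplicates of each stock 24 hours in 82.6 μM DBCO-sulfo-NHS, followed by 12 hours in 35 μM Cy5-azide, shaking in pH 7.4 PBS at 37 °C. Carry along controls with DBCO omitted. Clear the free dye by pelleting through 30% sucrose, repeat the counts, and determine control-subtracted Cy5 from standards.

Next, assign all the mixture's dye to its EVs on paper. If that dye per EV is near the mock's value, you need no VLP contribution to explain the reading. Finally, take super-resolution GFP and Cy5 images and score each VLP for dye, regarding peaks separated by more than 200 nm as distinct particles.

Anticipate a near match to the mock and sparse overlap. Quote your bulk number for the particle population as a whole, and describe as labelled only the share of VLPs that show Cy5.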